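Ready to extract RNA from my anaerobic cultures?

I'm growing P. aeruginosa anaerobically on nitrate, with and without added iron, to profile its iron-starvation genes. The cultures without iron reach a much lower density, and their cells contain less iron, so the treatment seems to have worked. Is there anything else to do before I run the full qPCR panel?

Best answer: Test PrrF and pvdS first, because neither observation shows that your cells are responding. On nitrate, leaving iron out tends to stall growth with little induction of either gene.

I'd use complete medium containing 5 µM Fe(II) and 1 mM calcium, then add 10 µM calprotectin to bind ferrous iron. Give controls buffer, and sample at around 8 hours. You should get growth plus strong induction of both markers, but experience varies among labs, so check on a small batch. Watch znuA and mntH2 too, as calprotectin captures other metals.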